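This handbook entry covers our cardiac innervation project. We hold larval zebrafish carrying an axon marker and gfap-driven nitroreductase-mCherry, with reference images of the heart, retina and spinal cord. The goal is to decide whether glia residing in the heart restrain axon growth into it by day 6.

1. Inject metronidazole into the caudal vein during days 3 to 5, because bathing also ablates central glia and could change innervation indirectly. Inject controls with vehicle.
2. Find the lowest effective dose experimentally. Whole-body dilution arithmetic overlooks the heart's early exposure, and access to nervous tissue does not guarantee killing there.
3. Require reduced cardiac mCherry with little retinal change on day 6, since selectivity comes from delivery.
4. Inspect the brain and spinal cord before comparing axon counts, because evidence for sparing is slight and covers only the retina.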